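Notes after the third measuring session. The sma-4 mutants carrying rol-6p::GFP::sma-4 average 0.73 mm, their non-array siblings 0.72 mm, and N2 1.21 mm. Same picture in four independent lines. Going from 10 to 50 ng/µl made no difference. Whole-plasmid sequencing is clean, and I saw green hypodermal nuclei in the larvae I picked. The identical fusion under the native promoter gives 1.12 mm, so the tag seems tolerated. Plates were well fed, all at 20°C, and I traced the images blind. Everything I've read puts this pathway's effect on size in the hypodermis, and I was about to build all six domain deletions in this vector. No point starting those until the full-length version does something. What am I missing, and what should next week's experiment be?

My best bet is the rol-6 promoter, which can work in the hypodermis yet give no Smad rescue alone. It fires in pulses around the larval moults and shuts down in adults, so green larval nuclei don't show that SMA-4 is present throughout growth. More DNA wouldn't fix that timing. Expression could also be too weak in hyp7, or need help from SMA-4 in the pharynx.

Next week I'd swap the promoter:

- Put the same fusion behind elt-3, my first choice as it isn't a collagen promoter, and vha-7, for hypodermal expression that persists in adults. The standard dpy-7 driver also cycles and can fail like rol-6. Results vary between labs and the timing explanation is unproven, so compare drivers yourself.
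- Inject each at 10 to 20 ng/µl with a red marker and keep three lines, avoiding the roller marker because it distorts length.
- Meanwhile, image your existing rol-6 and native promoter lines from L1 to day two of adulthood at identical exposures. Gaps in the rol-6 signal would support timing, while consistently faint hyp7 nuclei would suggest level.
- Once lines are established, measure about 30 carriers and 30 non-array siblings each, 48 hours after L4, alongside the native rescue.

If either promoter approaches 1.12 mm, it gets the deletions. If both fall short despite good expression, test pharyngeal (myo-2 plus marg-1) and intestinal constructs with and without a hypodermal one. Even your rol-6 construct may add rescue alongside pharyngeal expression. The deletions can also go straight into the native promoter vector, which already works, unless you need them to be hypodermis-specific.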